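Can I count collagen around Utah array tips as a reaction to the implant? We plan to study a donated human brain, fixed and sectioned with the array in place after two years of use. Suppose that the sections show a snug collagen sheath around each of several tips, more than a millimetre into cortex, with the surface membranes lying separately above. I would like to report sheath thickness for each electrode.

Yes, you can. The worry about origin arises with arrays pulled out of human cortex, whose tips can emerge covered in native pia. For those, you would compare vessels in the covering with a pre-implant photograph before calling it scar. Your tips will still be deep in cortex, without having passed back through the pia, which you can see separately at the surface. Measure each sheath outward from the electrode surface, note its depth, and report it as a tissue response to the implant.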